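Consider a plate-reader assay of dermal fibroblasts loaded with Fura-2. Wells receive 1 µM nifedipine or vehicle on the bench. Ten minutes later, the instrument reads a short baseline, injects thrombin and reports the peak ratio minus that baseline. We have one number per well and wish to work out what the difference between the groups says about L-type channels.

Start reading before nifedipine is added, and continue until thrombin is due. The need follows from how the reported number arises.

Let R₀ be the untreated ratio, d the drug-induced shift at injection, and P the peak. Assuming inert vehicle, the instrument reports:

A(vehicle) = P(vehicle) − R₀

A(drug) = P(drug) − (R₀ + d)

Apparent inhibition therefore equals [P(vehicle) − P(drug)] + d. Identical peaks thus look like block whenever d is positive, and nifedipine can make it positive in some non-excitable cells. Whether yours are among them needs measuring, since fibroblast evidence is slight.

Correcting for d is insufficient, because an earlier transient could deplete stores and lower P(drug) while leaving d at zero. We therefore require R(t) − R₀ to match vehicle throughout the ten minutes, with R₀ averaged over two pre-drug minutes. Failing that, screen an unrelated blocker.

Finally, the bracketed term can represent L-type block only if functional channels exist. Verify entry beforehand in separate wells, using 50 mM KCl exchanged for NaCl, and require the blocker to reduce that signal too.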